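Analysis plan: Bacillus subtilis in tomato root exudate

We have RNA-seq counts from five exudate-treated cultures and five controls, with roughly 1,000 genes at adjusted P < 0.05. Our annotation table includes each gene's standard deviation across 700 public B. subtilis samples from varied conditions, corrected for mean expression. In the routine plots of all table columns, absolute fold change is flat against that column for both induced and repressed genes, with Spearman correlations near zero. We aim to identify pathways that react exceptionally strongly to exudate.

Choice of ranking. Bacterial fold changes often reflect transcriptional plasticity, meaning how much each gene varies across conditions in general. When habitually variable genes also show the largest changes in an experiment, enrichment favors their pathways and overlooks constrained ones. The remedy in that case is to regress fold-change magnitude on plasticity and build the ranking from the residuals.

The corrected standard deviation in our table already measures plasticity, and it is unrelated to the size of the response in either direction. Variable genes therefore have no systematic advantage in this contrast. A regression would have no trend to remove, so we will use the fold changes as they are.

Procedure. We will sort the significant genes by signed log2 fold change, highest first, and run preranked gene set enrichment analysis. Pathways with adjusted P < 0.1 will be reported with their direction and the genes that drive them. A ranking by Wald statistic will be shown alongside. The two flat plots will go in the supplement, and the leading pathways will be confirmed in fresh cultures.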